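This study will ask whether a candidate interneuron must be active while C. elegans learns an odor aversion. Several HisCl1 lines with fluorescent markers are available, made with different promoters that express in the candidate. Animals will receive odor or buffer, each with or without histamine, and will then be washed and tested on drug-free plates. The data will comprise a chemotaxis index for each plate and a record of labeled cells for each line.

Line selection. We will retain lines that reliably label the candidate together with other neurons. Selecting only the most specific line could yield a false negative, because unsilenced cells may compensate.

Screening. For each line, two-way ANOVA will test the odor-by-histamine interaction. A defect will count only if learning is normal without histamine and attraction is normal after histamine alone.

Primary comparison. A defective broad line will be compared with the same line carrying sense and antisense HisCl1 constructs, driven by a second promoter that overlaps in the candidate. The outcome will be learning on histamine, defined as the buffer-treated index minus the odor-treated index. Recovery will implicate the candidate, provided that parallel GFP knockdown removes fluorescence only from the intended cell.

Interpretation. Recovery will be reported as evidence for a circuit containing the candidate, even if specific lines learn normally. Redundancy will remain tentative, since those lines may silence less effectively. Precedent is limited to one neuron and one learning task, so we will not generalize to other odors without testing them.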